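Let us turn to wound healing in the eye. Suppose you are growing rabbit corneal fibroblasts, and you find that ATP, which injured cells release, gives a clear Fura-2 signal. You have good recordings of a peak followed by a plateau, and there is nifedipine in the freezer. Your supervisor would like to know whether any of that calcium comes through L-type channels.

Most people would soak the cells in nifedipine and then start recording, which misses anything the drug does by itself. Even at 1 µM, it can raise calcium in some non-excitable cells. A higher baseline or depleted stores then shrinks your ATP response, and you mistake that for block. The evidence is sparse, so find out how your own cells behave.

Begin by swapping 50 mM NaCl for KCl, and follow with ATP. If they answer ATP but ignore potassium, L-type involvement is unlikely.

If potassium works, take a fresh coverslip, and keep the camera running. Collect two minutes without drug, then five to ten in light-protected 1 µM nifedipine. Subtract each cell's pre-drug mean ratio, and compare with vehicle. Does calcium climb, even briefly? Then nifedipine cannot answer your question, and subtracting its trace will not refill a store. Try an unrelated blocker, again alone first.

Only after a flat trace should you add ATP, with the blocker still present. You need it to reduce both the potassium and ATP responses before crediting L-type channels.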